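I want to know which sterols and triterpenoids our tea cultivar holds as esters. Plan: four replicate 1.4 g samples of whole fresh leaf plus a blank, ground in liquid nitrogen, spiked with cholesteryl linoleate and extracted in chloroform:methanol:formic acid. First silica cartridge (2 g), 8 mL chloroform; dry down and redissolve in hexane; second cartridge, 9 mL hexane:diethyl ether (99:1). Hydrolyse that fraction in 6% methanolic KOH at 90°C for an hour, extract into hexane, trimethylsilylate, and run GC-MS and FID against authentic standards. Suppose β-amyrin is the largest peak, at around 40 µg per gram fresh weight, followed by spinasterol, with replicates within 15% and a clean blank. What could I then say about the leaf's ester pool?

My first question is whether free β-amyrin could reach the ester fraction, since after hydrolysis I could not tell the two apart. Chloroform will carry both through the first cartridge, so everything rests on the second. With only 1% ether in hexane, silica holds free sterols and triterpene alcohols far more strongly than their fatty acyl esters. Substantial breakthrough in 9 mL would need a badly overloaded or deactivated cartridge, which seems unlikely after the first cleanup and solvent exchange. A free β-amyrin standard would confirm that easily.

Next I wonder whether cholesteryl linoleate represents the other esters fairly. It goes in before extraction, and long-chain amyrin esters should travel much as it does. They are more hindered, but an hour in 6% KOH at 90°C is vigorous, and incomplete cleavage would understate β-amyrin, leaving its lead intact.

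Whole leaf also includes the cuticle, which may contribute triterpenyl esters. Those are legitimately part of the leaf's pool, so this matters only if I try to assign them to a compartment.

I would therefore say that β-amyrin is the most abundant sterol or triterpene alcohol in the leaf's nonpolar ester fraction, at about 40 µg per gram fresh weight expressed as the released alcohol, followed by spinasterol, a characteristic tea sterol. That is a sound whole-leaf result. It does not identify the attached fatty acids or the storage site, and it does not cover more polar conjugates such as acylated glycosides or saponins.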